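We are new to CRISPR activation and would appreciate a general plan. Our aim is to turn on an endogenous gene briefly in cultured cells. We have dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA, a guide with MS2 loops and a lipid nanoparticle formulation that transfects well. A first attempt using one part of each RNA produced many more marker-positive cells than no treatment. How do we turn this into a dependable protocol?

Your priority is finding how little MS2-p65-HSF1 (MPH) you need. In surplus, it can drive expression even with an inactive guide, so your first attempt leaves the guide unproven.

A sensible opening recipe is 0.8 parts dCas9-VP64, 0.00625 parts MPH and 1 part guide by weight. That is over a hundredfold less MPH than you used. It has not been widely tested, so verify it as follows.

Make individual particles for each RNA, since diluting a premix leaves the imbalance intact. Give every 100,000 cells 80 ng dCas9-VP64 and 100 ng of either targeting or scrambled MS2-loop guide. To both sets, add an MPH series covering 0.1 to 100 ng, including 0.6 ng and a zero.

Look at how far the targeting percentage positive exceeds the scrambled percentage. Settle on the least MPH that gives close to the best margin while scrambled cells still look untreated. Finally, combine the RNAs in one particle and optimise total dose with the same control. Revisit the series whenever you switch gene, cell type or lipids.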